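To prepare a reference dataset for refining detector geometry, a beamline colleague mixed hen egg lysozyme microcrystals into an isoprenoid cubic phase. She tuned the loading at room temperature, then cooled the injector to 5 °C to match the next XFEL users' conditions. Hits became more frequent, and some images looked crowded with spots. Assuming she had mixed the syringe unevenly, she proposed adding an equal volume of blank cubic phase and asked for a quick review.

Dilution would probably slow her down. Uneven mixing is possible, but temperature alone could explain what she saw. A matrix that stiffens while remaining cubic can form a fatter stream, which bunches up under the pulses rather than breaking cleanly. The beam then crosses more sample, and the same loading and nozzle may give about twice as many hits. Crowded images index less often, but the extra hits generally outweigh that loss.

I would proceed in this order:

1. Verify the phase limits with her crystallization buffer. Sharp wide-angle rings indicate crystalline lipid or ice and would invalidate this reasoning. A diffuse 4.6 Å band shows fluid chains without proving a cubic phase.
2. Compare warm and cold stream diameters, averaging dozens of beam-on images for each. The supporting evidence is narrow, so her medium needs its own measurement.
3. Calculate single-crystal frames per shot as −(1 − H)ln(1 − H), where H is the hit fraction. This peaks near 63% hits, so diluting below that level sacrifices yield.
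4. Try multi-lattice indexing, and judge any change by indexed frames per shot.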